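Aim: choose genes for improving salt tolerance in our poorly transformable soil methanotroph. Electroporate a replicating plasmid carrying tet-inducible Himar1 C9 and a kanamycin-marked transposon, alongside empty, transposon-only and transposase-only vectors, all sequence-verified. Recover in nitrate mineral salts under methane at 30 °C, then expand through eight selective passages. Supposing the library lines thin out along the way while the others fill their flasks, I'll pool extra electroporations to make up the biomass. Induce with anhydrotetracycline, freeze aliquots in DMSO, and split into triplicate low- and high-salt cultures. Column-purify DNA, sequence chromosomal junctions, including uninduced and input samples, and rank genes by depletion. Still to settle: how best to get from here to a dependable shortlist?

The informative detail is that only the library lines thin out. Poor transformation would limit the starting number of cells, but would not readily explain a decline during passage. Methane supply, medium and kanamycin are shared with the thriving controls. The transposon-only line argues against a marker problem, and the transposase-only line argues against simple protein toxicity. A larger plasmid could add some burden, but the more important distinction is that only the complete construct can transpose.

Tet regulation may be leaky in this host. If so, Himar1 is already cutting the plasmid and inserting into the chromosome before induction, causing donor loss, DNA breaks and lethal insertions. Eight passages would then favour early insertion clones that grow well, along with cells whose transposase or transposon ends have become defective. Both can remain kanamycin resistant, and the original sequence verification says nothing about these survivors. Pooling more electroporations would restore biomass while repeating the same selection.

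It is tempting to expect that bias to disappear in the comparison between high and low salt, since both start from one input. However, mutants already lost cannot be scored, rare ones drop out by chance, and a gene represented by one expanded clone inherits the effects of any other mutations in that clone. Triplicates would reproduce those effects faithfully. The uninduced sample could expose the problem, but too late if it is sequenced with the final screen.

Premature transposition is the likeliest explanation, though it is not proven, and the risk of a misleading shortlist is substantial. Two changes are warranted in place of simply pooling. First, sequence chromosomal junctions and recovered plasmid from early and late uninduced passages, looking for existing insertions, dominant clones and broken constructs. Second, if leakage is confirmed, rebuild with tighter repression and minimal growth before induction, proceeding to salt selection only once the input contains several independent insertions in most nonessential genes.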